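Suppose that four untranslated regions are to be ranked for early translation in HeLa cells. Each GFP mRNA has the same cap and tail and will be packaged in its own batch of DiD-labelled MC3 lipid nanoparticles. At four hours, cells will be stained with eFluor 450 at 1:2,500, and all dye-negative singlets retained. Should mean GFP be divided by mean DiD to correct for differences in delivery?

Capping and tail length commonly confound such rankings, but here they are matched. The ratio itself assumes that every cell contributing input is able to produce output. Injured cells that survive a viability filter break this assumption, because they add to the bottom of the fraction and little to the top. A more damaging batch would therefore make its untranslated region appear weak, and dividing by DiD would not correct it.

Lipid nanoparticles can create just such cells within hours. They have reduced forward scatter, near-normal particle fluorescence and almost no reporter. Expect this dye to retain about half as live, while propidium iodide (PI) and Annexin V label essentially all.

Before calculating anything, back-gate each batch's DiD-positive, GFP-negative cells onto scatter. Incubate unfixed aliquots with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 15–30 minutes in the dark, then dilute and acquire without washing. Calculate the ratio only for cells that are both stain-negative and within the main scatter population, and tabulate each batch's damaged fraction alongside its rank.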